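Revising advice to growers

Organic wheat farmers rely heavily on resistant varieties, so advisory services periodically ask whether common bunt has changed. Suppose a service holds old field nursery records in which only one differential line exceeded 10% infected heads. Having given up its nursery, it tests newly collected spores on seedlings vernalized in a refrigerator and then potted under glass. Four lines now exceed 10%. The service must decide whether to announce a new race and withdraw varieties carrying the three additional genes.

Neither action is yet justified, because the test environment changed along with the spores. Plants given lengthy, uniform cold and then raised indoors can fail against inoculum they would withstand on a farm. An unchanged fungus may therefore seem to have gained several virulences.

The service should borrow land and repeat the test with the new collection, sowing in autumn in at least two randomized blocks for two seasons. For each line, it should express bunted heads as a percentage of all heads, trusting passes only where about half or more of the susceptible control's heads are diseased. Repeated field values over 10% warrant revised advice. Until then, the three failures are unconfirmed, and repeating the pot test cannot confirm them.

Which genes behave this way is poorly established, and the indoor result may deserve more attention where seedlings naturally endure similarly prolonged cold. Comparing each line's pot and field verdicts for the same spore batch shows how much of the apparent change came from the test itself.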